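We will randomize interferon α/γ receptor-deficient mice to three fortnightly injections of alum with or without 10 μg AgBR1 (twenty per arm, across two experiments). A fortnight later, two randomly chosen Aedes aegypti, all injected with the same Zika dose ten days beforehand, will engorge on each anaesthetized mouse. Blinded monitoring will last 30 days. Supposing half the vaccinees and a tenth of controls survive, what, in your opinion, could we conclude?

Let's put the counts on the board: ten of twenty vaccinees survive, against two of twenty controls. That is a difference of 40 percentage points, with a two-sided Fisher's exact p of roughly 0.014. Both arms get alum and the same handling, so the systematic difference between them is the AgBR1 preparation.

We might worry that the mosquitoes biting vaccinees happened to carry less virus. Individual mosquitoes certainly vary in what they deliver. But all ours receive the same dose by injection, bypassing the variable midgut barrier, and ten days is ample for salivary gland infection. Each mouse gets two, chosen at random, so each arm samples forty mosquitoes. To explain the result, luck would have to hand about eight extra nonlethal challenges to the vaccine arm, in mice that succumb to very little virus. That kind of luck is already what our p value accounts for, so it is an unlikely explanation. Measuring viral RNA in the mosquitoes afterwards would be reassuring, but the comparison doesn't depend on it.

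We could also ask whether antibodies against a salivary protein simply stop the mosquitoes feeding. Since both must engorge on every mouse, failed feeding can't explain the gap. Subtler changes in probing or saliva delivery remain possible, but those would be ways in which the vaccine works. They limit what we can say about mechanism while leaving the protection real.

We could therefore conclude that immunization with AgBR1 in alum partially protects these mice against lethal mosquito-transmitted Zika, cutting 30-day mortality from 90% to 50%. The size is imprecise, with a rough 95% interval of 10 to 60 percentage points, and we would present survival curves with a log-rank test stratified by experiment. We would not yet have shown that it prevents infection, that antibodies mediate it, or that it works in hosts with intact interferon responses.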